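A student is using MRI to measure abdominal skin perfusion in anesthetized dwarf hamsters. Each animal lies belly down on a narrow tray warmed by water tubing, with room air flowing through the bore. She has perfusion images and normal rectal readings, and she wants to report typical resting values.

The usual approach trusts rectal temperature, which can miss overheated skin.

1. Why might the belly be hot? It takes in the whole body's heat deficit through one patch. In mice, contact can reach a noxious 44–47 °C while the back stays around 35 °C. Such heating also raises local perfusion.

2. Do those figures apply to hamsters? They may not, because fur, tray and airflow matter. She must measure between skin and tray, above the tubing, with a probe calibrated in the magnet.

3. What if it exceeds about 39 °C? She should warm the enclosure to near core temperature, cool the tray and recheck.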